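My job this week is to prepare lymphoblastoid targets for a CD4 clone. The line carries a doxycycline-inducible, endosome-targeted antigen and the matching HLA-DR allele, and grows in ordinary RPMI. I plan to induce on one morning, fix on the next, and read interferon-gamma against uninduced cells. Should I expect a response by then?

I'm sampling soon after turning on a source, which can give a blank if the product depends on slowly building a store. Stable nuclear antigens behave that way: class II recognition takes 36–48 hours even to begin, so their replenishment has to be timed separately, by stripping established cells in cold acid.

But that delay goes with protein feeding slowly into the class II pathway. Mine is sent straight to the endosomes, where loading happens, and antigen targeted there can appear within 12 hours. So I expect recognition above the uninduced cells at 24 hours. I'll induce, fix the next morning and run the assay as planned.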